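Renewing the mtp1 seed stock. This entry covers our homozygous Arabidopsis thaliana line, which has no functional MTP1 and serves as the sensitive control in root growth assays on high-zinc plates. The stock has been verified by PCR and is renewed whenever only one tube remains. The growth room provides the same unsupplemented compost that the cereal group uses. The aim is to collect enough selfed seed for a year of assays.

1. Check the species on the tube. Hexaploid wheat without MTP1 can be sterilised by the zinc in plain compost and needs washed roots, sand and perlite, and 0.005 µM zinc feed. This stock is Arabidopsis, whose mutant tolerates ordinary supply.
2. Stratify for three days at 4 °C to even out germination.
3. Grow in the usual compost with normal feeding, because zinc restriction is unnecessary.
4. Sleeve the flowering stems to prevent mixing of stocks.
5. Harvest when the siliques are dry, so that the seed stores well.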